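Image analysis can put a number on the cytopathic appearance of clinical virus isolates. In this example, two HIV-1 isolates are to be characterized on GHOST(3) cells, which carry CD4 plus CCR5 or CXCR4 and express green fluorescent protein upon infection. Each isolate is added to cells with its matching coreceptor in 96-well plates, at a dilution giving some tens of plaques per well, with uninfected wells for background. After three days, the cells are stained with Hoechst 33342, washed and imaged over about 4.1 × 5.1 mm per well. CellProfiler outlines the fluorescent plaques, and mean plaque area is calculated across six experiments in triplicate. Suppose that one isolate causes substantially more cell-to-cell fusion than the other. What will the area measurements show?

Let's follow the green signal from its source. Virus enters a cell, Tat switches on the reporter, and GFP accumulates. When that cell fuses with its neighbours, Tat and GFP spread through the shared cytoplasm, so the fluorescent footprint grows. With little fusion, we get a smaller cluster produced by division and local infection. Those processes also contribute area, but to erase the difference, the less fusogenic isolate would need to spread enough faster to match all the cells recruited by fusion. Nothing here suggests that over three days.

Next we stain and wash. GFP stays inside intact cells, although a very large syncytium could round up or detach and take its signal with it. That would trim the largest plaques, but we would have to lose much of the fused population to erase the ranking. With sparse infection in an adherent monolayer at day three, modest trimming is more likely.

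Then CellProfiler draws outlines, and two neighbouring plaques could become one object, making dose look like fusion. Let's put 50 plaques in a well of about 32 mm², so our 21 mm² image holds around 33. If they are roughly 100 µm across, they cover about 1% of the surface, and about 5% touch a neighbour. That inflates mean area by only 2 to 3%. Even at 200 µm across, the inflation is roughly 10%. Both isolates are diluted to tens of plaques, so the difference between their biases is smaller still. We would need hundreds of plaques per well, or much wider ones, to mimic a substantial effect. Plaques outside the image simply go unsampled, and few are clipped by its edge.

We should therefore see a clearly larger mean plaque area for the more fusogenic isolate. The measurement captures its cytopathic appearance on the matching GHOST(3) line, although the area ratio need not equal the ratio of fusion rates.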